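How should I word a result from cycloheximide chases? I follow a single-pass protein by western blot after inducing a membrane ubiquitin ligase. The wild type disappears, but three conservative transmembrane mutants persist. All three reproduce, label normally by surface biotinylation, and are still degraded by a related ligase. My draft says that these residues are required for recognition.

Every substitution both removes a side chain and introduces one, so a persistent band may reflect interference in a helix whose native sequence is dispensable. Your controls cannot distinguish these explanations.

Replace the entire hydrophobic stretch with equally long polyvaline, keeping its anchors, flanks and cytoplasmic lysines. Confirm comparable surface labeling and repeat the chase. Normal degradation means the replaced side chains are unnecessary, though native valines remain untested. Stabilization supports a requirement, especially if the related ligase still works. Meanwhile, write only that these substitutions are incompatible with degradation.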